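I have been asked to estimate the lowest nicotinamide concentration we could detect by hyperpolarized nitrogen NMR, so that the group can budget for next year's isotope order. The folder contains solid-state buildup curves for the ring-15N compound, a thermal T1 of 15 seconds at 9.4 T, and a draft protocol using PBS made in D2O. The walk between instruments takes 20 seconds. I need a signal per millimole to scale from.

My estimate depends on what survives the walk. At neutral pH, low-field T1 is only seconds, so almost nothing will, even in D2O. I will calibrate using ordinary water with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, confirming pH 12–13 after dissolution. The lifetime keeps growing far beyond the pKa of 3.35. I need no protective additive or transfer magnet, and D2O would do worse in base. Since findings differ between laboratories, I will compare neutral and alkaline transfers here before quoting a detection limit.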